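Molecules of similar size merge into one band, which tends to be named after whichever was expected. On brain blots, an antibody to amyloid precursor protein's KPI domain detects secreted and full-length forms almost on top of each other. A darker band cannot establish greater secretion until another antibody distinguishes them.

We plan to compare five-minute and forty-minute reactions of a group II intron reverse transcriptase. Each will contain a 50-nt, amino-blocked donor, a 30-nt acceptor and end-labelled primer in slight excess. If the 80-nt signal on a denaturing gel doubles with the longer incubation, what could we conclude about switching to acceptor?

We could conclude only that more cDNA of that size accumulated. Acceptor-free cDNA can swell this band as full-length protein swells the blot. The enzyme can jump into another donor or onto its blocked end, and free primer can start at template ends. The gel alone thus gives an upper bound at each time, and the doubling might not involve acceptor. Sequence supplies the distinction that a second antibody would.

1. Run no-acceptor controls at both times.
2. Excise and sequence every longer region, using amplification independent of acceptor sequence.
3. Find the fraction of reads in which a properly primed, complete donor copy continues into acceptor.
4. Multiply each intensity by that fraction before comparing times.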